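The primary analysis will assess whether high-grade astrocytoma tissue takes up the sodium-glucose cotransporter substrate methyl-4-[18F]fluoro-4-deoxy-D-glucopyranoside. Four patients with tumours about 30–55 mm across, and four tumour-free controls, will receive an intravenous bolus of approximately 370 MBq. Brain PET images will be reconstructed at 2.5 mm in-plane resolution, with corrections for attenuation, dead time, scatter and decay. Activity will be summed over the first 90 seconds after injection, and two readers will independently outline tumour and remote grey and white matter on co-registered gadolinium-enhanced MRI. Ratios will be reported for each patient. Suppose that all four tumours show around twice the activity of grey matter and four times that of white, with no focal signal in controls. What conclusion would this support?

Let's ask where the tracer is during those 90 seconds. The bolus is making its first passes through the brain, so blood activity is at its peak and tissue has had little time to accumulate anything.

We might hope that dividing by normal brain cancels the blood contribution, but that requires equal blood volumes. Roughly, blood occupies 4–5% of grey matter and 2% of white. This tracer barely crosses an intact blood-brain barrier, so those reference regions mostly show blood. A tumour with 8–10% blood volume, quite ordinary for high-grade astrocytoma, would give both ratios with no cellular uptake. Our controls have no abnormal vascular bed, so they would lack a focus either way.

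We also have a difference in permeability. Enhancing tumour lets tracer leak into the interstitium without any transporter. That probably contributes less than blood this early, but matters more later.

We can conclude that early tracer signal is higher in the tumours, most likely through vascularity, but we have not demonstrated tissue uptake. We should image dynamically to about 60 minutes, measure blood activity and model the vascular fraction. Retention as blood clears, beyond what interstitial leakage explains, would support uptake, although attributing it to the cotransporter would need further evidence, such as inhibitor blockade.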